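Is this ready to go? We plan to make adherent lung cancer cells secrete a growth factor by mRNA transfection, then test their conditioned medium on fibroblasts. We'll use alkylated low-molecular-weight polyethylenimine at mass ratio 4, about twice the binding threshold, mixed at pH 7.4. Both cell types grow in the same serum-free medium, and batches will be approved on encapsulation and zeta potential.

Growth factors from serum won't confuse the assay, since you use none.

I'd hold off because the carrier is only modestly above its binding requirement, and nothing checks whether the particles stay separate. When they coalesce, they probably rain down on attached cells, which then receive more cargo and suffer more damage.

Your producers could secrete plenty while many of them die. The fibroblasts would get the contents of dead cells too, and you could attribute that response to your factor.

A ratio this low can aggregate while showing almost complete encapsulation and more than +40 mV, and can be more toxic, as well as more productive, than double the polymer. Add a diameter measurement after the actual complexation time, at ratios 4, 8 and 16. If ratio 4 is micron-sized, repeat that exact composition at pH 5.4, with buffer-only and polymer-only controls, and look for smaller particles and recovered viability. Collect medium from a dispersed, well-tolerated condition, trying the higher ratios first.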